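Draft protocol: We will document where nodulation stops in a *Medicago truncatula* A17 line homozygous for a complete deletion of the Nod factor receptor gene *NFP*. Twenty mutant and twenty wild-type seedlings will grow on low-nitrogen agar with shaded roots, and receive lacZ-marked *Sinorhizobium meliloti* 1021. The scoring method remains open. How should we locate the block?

Comments: The design relies on one long-kept stock, and such stocks can bring faults that are mistaken for the mutation's. Passaged viruses, for instance, collect unnoticed changes whose effects get credited to an intended edit. In A17, the indifferent partner 1021 can make a weak allele appear to fail earlier than it does with a better strain.

That requires some remaining function for a better strain to reveal. Your deletion removes a receptor essential to the opening exchange of signals, so a more compatible rhizobium would stall there too. One strain will do.

1. Inoculate both genotypes at equal density.
2. Around day 3, stain some roots and score curling and infection threads, expecting neither in the mutant.
3. Count primordia and nodules on the rest around days 10 and 18, confirming that wild type nodulates.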